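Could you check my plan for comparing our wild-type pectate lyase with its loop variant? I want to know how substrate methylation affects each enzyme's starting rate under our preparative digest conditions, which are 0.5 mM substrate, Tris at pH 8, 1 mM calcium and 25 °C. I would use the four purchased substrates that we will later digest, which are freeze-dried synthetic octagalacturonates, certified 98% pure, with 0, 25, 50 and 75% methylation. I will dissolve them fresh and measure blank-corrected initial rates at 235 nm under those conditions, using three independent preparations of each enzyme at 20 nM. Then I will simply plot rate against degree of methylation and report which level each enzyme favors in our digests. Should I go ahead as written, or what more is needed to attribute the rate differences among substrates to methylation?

What could make these rates differ, other than methylation? I would first ask whether the esters survive pH 8. They do hydrolyze in alkali, and methylated chains can undergo spontaneous elimination, but both reactions are slow at 25 °C compared with an assay lasting minutes. Fresh solutions limit the first, and your blanks subtract the second.

Could the substrates differ in some other way? They share a defined backbone length, so I can set aside the size and side-chain differences of natural pectins. Impurities amount to roughly 2% of 0.5 mM, or 10 µM, assuming similar molecular masses. That might account for a trace of activity on a nearly inert substrate, but is unlikely to determine the favorite.

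Does calcium confound the comparison? The unmethylated octamer supplies 8 × 0.5 = 4 mM carboxylate, while the 75% methylated one supplies 2 × 0.5 = 1 mM. Against 1 mM calcium, that could leave different amounts free for the enzyme. But any such difference is itself a consequence of methylation and will also occur in your digests. Equalizing free calcium would take you away from the conditions you care about.

Do I need saturation curves, or substrates with the methyl groups in other positions? I would if you wanted to separate binding from turnover or generalize to all pectins. Your claim concerns these four materials at 0.5 mM, which is exactly what you are measuring.

Could an unusually active enzyme batch mislead me? Its active fraction would scale all four rates together, leaving the preference intact, and three independent preparations will show whether the ranking repeats.

I would go ahead as written. I am confident that clear, reproducible differences will reflect the methylation of these substrates under your digest conditions, although I cannot predict whether the loop variant will shift the preference.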